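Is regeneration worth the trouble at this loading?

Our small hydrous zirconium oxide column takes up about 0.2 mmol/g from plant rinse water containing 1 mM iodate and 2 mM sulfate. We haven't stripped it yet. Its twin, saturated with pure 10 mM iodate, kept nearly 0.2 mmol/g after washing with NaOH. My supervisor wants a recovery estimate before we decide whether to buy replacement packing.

Best answer: Most people would subtract the twin's residue from your loading, get roughly zero, and order new packing. You will probably recover nearly everything.

The subtraction assumes that each gram has a quota of permanent sites that iodate fills first. In fact, the residue depends on the loading solution. It forms with concentrated pure iodate and is largely absent with more dilute feeds containing sulfate. Competition by sulfate for those sites is plausible, though its effect has not been separated from that of dilution.

You already have the right column to check. Make sure it was loaded until the effluent settled at the feed level, and that your uptake figure deducts any overshoot. Rinse it briefly, collect a 0.1 M NaOH strip until iodate tails off, and divide moles released by moles bound. Assay the solid for iodine if there is a gap.

Then rinse, recondition with 0.1 M HCl until the pH is unchanged across the bed, and run several more cycles. Record the first separately, since it may be lower, and base your purchase on the later ones.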